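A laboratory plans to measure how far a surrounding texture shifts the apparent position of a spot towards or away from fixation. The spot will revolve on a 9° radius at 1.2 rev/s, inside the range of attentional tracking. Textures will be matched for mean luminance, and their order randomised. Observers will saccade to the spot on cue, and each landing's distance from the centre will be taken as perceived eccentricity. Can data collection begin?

Changes in pupil size can distort video gaze records, but matching the luminance removes the main reason to expect them here.

The weaker link is that one system's capacity has been used to approve a measurement made by another. An indicator is trustworthy only over its own range. Beyond that, it adds errors that look like properties of whatever it indicates.

The indicator in this case is the saccade, and its errors happen to lie along the very axis under study. The spot covers 2π × 9 × 1.2, or about 68°/s. Saccadic gain, the ratio of amplitude to radius, is roughly 0.39 + 0.56 exp(−0.010v) at linear speed v, which gives 0.67. Landings will lie about 3° inside the orbit, against about half a degree for a stationary spot. The reason is unknown, but appears to involve programming the movement. The laboratory would record a large inward displacement as perception, and increased scatter could obscure a small texture effect.

The plan needs a new ceiling, because saccades fall short far below the tracking limit. First choose the lowest tolerable gain, g, and calculate v = −100 ln[(g − 0.39)/0.56]. A gain of 0.85 allows about 20°/s, or 0.35 rev/s on this orbit. For a subtle shift, 0.90 may be preferable, allowing 9°/s, or 0.16 rev/s. Linear speed appears to be what matters, so any larger orbit needs a proportionally lower rate. Treat these as starting values, and confirm each observer's gain with stationary spots and speeds bracketing the ceiling, retaining all short saccades.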